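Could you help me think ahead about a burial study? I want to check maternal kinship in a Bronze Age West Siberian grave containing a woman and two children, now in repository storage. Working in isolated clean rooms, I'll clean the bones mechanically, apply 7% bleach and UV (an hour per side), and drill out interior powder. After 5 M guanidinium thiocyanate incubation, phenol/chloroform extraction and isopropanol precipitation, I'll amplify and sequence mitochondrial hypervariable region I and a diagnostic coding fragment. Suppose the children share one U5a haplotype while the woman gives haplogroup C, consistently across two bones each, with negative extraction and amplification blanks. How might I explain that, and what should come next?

I start from the fact that children inherit their mother's mitochondrial DNA, and U5a and C are too far apart for mutation to bridge. Both are plausible in Bronze Age West Siberia, where western and eastern Eurasian lineages mixed.

My main question is whether the children's U5a could come from an excavator or curator. The blanks were never handled in the field or repository, so they cannot exclude that. Nor is the woman a perfect control, since children's thinner, more porous bones can retain less original DNA and admit more contamination. Still, one handler's DNA would have to survive surface removal, bleach and UV, dominate the interior of four bones, and leave no trace in the woman's two. With clean, unmixed sequences, I think that is much less likely than a real shared lineage.

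I also wonder about cytosine deamination, which could differ between skeletons. It produces scattered changes, though, and would not repeatedly create a coherent haplogroup motif with a matching coding marker in separate bones.

So I would read the result as showing that the woman was neither child's biological mother, nor a relative through their direct maternal line. The children could be siblings, maternal half-siblings or more distant maternal relatives, although a common haplotype could also match by chance. She might be a paternal aunt or grandmother, a stepmother, a carer or unrelated. Next I would check the haplotype's frequency in regional ancient populations, compare it with those of known handlers, and confirm from the excavation records and dating that the burials were contemporary. Then I would sequence libraries from teeth or petrous bone, checking for short fragments and terminal damage, and use nuclear SNPs to test whether the children are siblings and whether she is related through their father.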